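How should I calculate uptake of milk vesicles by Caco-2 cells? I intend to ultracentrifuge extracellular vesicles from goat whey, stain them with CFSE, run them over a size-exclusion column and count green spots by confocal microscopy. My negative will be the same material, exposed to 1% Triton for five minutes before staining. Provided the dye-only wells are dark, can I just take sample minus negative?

A green spot appears wherever enough labeled material leaves the column and collects on or in a cell. Your negative is therefore blank only if Triton leaves nothing that does this. With ultracentrifuged vesicles from 231-Br breast cancer cells, a short 1% Triton treatment before CFSE and size exclusion leaves vesicle-like spots and no obvious loss of fluorescence, despite low dye-only controls. Should milk behave that way, your subtraction could turn real signal into zero.

Split one pellet, give half Triton and half buffer, then stain and purify them alike. Examine both eluates by particle counting, fluorescence and electron microscopy to see whether the labeled particles have disappeared. Put equal volumes on replicate wells, alongside buffer, dye-only and identically processed collection-buffer controls.

If the Triton wells still glow, I would first raise the detergent per particle and extend the incubation. That might not clear them, so repeat the comparison. Use your formula only once those wells match dye-only. Until then, leave the counts unsubtracted and call them cell-associated CFSE-labeled material.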